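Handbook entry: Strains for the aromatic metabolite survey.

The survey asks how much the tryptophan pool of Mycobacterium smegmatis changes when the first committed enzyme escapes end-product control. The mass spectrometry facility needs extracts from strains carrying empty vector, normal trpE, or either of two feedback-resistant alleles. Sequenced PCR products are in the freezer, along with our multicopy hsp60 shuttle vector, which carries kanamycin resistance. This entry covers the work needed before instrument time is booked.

The hsp60 promoter also works in E. coli, so the deregulated enzymes would be made during ordinary cloning. DH5α may then yield no correct variants, or an inactivated one whose extracts would falsely suggest that feedback hardly matters. Rich broth and the absence of the partner subunit cannot be trusted to prevent this. Build the variant strains directly in M. smegmatis.

1. Make electrocompetent mycobacteria first, because most of each variant ligation is destined for them. Normal trpE can take the E. coli route.
2. Use directional ends or dephosphorylated vector, since weeding out empty plasmids is slow in this host.
3. Desalt the ligations into water to prevent arcing. Electroporate with starting settings of 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette.
4. Spread all recovered cells on 25 µg/mL kanamycin, because ligations transform poorly. Incubate for three to five days, alongside a vector-only ligation control.
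5. Screen by PCR across a vector-insert junction, which shows orientation and ignores chromosomal trpE. Test more colonies if the control plate shows high background.
6. Digest and sequence amplicons spanning the promoter and complete insert. Plasmid rescue in E. coli would expose the construct to the selection you just avoided.
7. Test fluoro-anthranilate susceptibility without tryptophan. The resistant alleles are dominant and should lower susceptibility, while normal trpE should resemble empty vector. Book the instrument once the strains pass.

This precaution rests on limited qualitative evidence from BCG, and toxicity is the likely but untested explanation. To check it with our alleles, put a little of each ligation into DH5α at step 3. Obtaining only normal trpE points to selection against the variants, and any rare variant clone must be fully sequenced. If normal trpE fails too, examine the ligation and cells first.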